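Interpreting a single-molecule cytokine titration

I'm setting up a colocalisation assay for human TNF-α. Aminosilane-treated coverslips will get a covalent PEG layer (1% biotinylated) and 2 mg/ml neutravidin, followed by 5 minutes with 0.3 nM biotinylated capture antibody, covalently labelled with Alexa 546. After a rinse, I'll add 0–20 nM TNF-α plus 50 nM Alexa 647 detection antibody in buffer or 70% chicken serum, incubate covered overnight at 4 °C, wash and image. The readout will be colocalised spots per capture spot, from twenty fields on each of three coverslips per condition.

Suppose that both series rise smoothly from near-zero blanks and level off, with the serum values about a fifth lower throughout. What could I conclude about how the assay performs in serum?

Your readout responds to detection antibody retained at a visible capture spot, so the first question is whether serum could produce that without TNF-α. Bridging of the antibodies by serum proteins, or fluorescent debris appearing in both channels, would show up in the zero-TNF serum blank. Yours is near zero and the signal rises with added cytokine, so neither contributes much.

Serum could also alter the denominator. Its free biotin might prevent any capture antibody that dissociates overnight from rebinding, but the antibody is attached before serum arrives, and biotin leaves neutravidin very slowly at 4 °C. Any antibody lost would also disappear from both counts. Conversely, fluorescent serum material could be counted as extra capture spots. About 25% more green spots would explain your whole difference, so compare the raw counts between buffer and serum. Washed PEG should limit this, and it would change the explanation for the offset without undermining the titration.

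Finally, serum components might hide some signal. Simple sequestration of TNF-α would mainly shift the curve to the right, with the gap narrowing at saturation. A constant proportional reduction, including at the plateau, fits better with slightly fewer functional or detectable sandwiches per counted spot. You therefore shouldn't read it as a fifth of the cytokine being lost, or as weaker affinity.

You could conclude that the assay works in 70% chicken serum, with low background, a similar half-maximal concentration and working range, and about 80% of the response in buffer. Use standards made in the same serum and quantify on the rising part of the curve, since a buffer calibration would underestimate concentrations, increasingly so near the plateau. The detection limit should come from the serum blanks and low standards. Human serum would need its own check, because it brings endogenous TNF-α, soluble receptors and potentially interfering antibodies.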